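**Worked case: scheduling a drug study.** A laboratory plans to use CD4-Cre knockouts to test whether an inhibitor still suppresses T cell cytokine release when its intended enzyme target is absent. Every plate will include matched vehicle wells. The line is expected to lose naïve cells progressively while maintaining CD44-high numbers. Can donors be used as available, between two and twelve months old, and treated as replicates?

Solvent effects, the customary concern, are covered by the vehicle wells. The schedule, however, assumes that an engineered population keeps its composition while part of it dies away. If the engineering carries a cost, cells that escaped it gain ground.

Here, undeleted T cells may expand into the depleted compartment, becoming CD44-high while still making the enzyme. Their response to the inhibitor would be mistaken for an off-target effect, and donors of different ages might not be replicates at all.

Persistent CD44-high cells in such a line should be treated as possible escapees until genotyped. At roughly 2, 6 and 12 months, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, and test for floxed and deleted alleles by PCR. Even the youngest mice may have undeleted subsets, which signify mutant loss rather than mutant memory. Then schedule all replicates within one young age window, using only subsets with confirmed deletion.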